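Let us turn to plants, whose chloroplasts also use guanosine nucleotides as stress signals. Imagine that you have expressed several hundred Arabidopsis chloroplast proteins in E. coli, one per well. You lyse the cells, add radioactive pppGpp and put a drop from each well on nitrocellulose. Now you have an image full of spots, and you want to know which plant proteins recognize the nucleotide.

Those spots form because protein holds bound label centrally while free label spreads. GTP-binding proteins, including the host's, hold it too, and can obscure selective binders. Retest only your hits, and you never revisit what was obscured. So screen every well both with and without 100 µM unlabeled GTP. Keep anything more than 2.5 standard deviations above its own plate's mean in either condition, because GTP also displaces label from some real targets. Evidence for the gain is slim, so purify your new candidates and check that they bind.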